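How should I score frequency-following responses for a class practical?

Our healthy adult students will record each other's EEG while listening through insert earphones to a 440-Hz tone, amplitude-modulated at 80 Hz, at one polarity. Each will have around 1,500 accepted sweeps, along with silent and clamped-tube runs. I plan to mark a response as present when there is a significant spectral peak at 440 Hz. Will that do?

A sinusoidally modulated tone contains its carrier and two sidebands, here 440, 360 and 520 Hz, and neural locking to any of them is a frequency-following response. That matters with a 220-Hz tone modulated at 40 Hz, where a healthy adult occasionally passes at the upper sideband and fails at the carrier. The evidence is sparse, but with that tone you would also test sidebands clear of mains harmonics and accept either kind of peak after false-positive and leakage checks.

Your tone is 440 Hz modulated at 80 Hz, and with well-averaged recordings from healthy adults you can expect its carrier to suffice. Extra targets would give noise more opportunities to pass.

Average each student's sweeps in time, compute the spectrum, and apply the same significance rule to everybody. Use separate, matched silent epochs to confirm the false-positive rate, and disallow a peak that remains with the tube clamped. If someone fails, look over their noise and sweep count before recording "not detected," which is no diagnosis. Go ahead and score at 440 Hz.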